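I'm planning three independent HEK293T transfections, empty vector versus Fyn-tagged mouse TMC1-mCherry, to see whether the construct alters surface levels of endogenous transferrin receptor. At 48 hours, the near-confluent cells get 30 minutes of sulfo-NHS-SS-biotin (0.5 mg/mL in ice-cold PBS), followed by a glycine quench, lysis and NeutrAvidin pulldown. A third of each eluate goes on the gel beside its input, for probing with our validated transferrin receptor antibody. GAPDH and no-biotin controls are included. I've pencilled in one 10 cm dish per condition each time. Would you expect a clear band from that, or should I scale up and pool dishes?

A near-confluent 10 cm dish of HEK293T holds roughly ten million cells and typically yields a milligram or more of protein. Transferrin receptor is abundant in these rapidly dividing cells, which need a steady iron supply. Much of it sits in recycling endosomes, but a substantial share is at the surface, where its large extracellular domain offers many lysines to the reagent.

A conservative estimate shows the margin. If the dish gives one milligram of protein, a fifth of the receptor is at the surface, and a quarter of that is labeled and recovered, the eluate contains as much receptor as 50 µg of whole lysate. A third of it corresponds to about 17 µg, an ordinary load for detecting this protein with a validated antibody. These fractions are assumptions, but even a further twofold reduction caused by the construct should leave a visible band.

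TMC1 reaches the plasma membrane poorly in heterologous cells, which could make yield a concern if it were the protein being detected. Here the blot is for endogenous receptor, so that limitation does not apply. Incomplete transfection could dilute a difference between conditions, although HEK293T cells generally transfect well, and pooling dishes would leave the transfected fraction unchanged anyway.

The labeling conditions also suit the purpose. Ice-cold incubation suppresses endocytosis, PBS contains no competing amines, and glycine quenches leftover reagent before lysis exposes internal proteins. Labeling of the cytosol in damaged cells would show up as GAPDH in the eluate, while nonspecific binding to the beads would appear in the no-biotin control. The adjacent input allows a change in surface receptor to be distinguished from a change in total expression. Extra dishes would mainly consume more DNA, reagent and resin while pushing the signal toward saturation.

A clear band is likely at the planned scale. Proceed with one 10 cm dish per condition in each of the three transfections, without pooling.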